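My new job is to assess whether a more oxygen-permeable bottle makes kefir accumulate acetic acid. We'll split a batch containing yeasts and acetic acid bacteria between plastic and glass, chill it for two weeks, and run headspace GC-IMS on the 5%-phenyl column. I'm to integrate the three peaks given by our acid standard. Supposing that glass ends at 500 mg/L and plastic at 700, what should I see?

It's tempting to predict bigger peaks from plastic. But I'd be carrying labels from a pure solution over to a mixture without asking what else fits them. If a neighbour gives a strong response and the target a weak one, the measurement follows the neighbour.

The neighbours here are ethyl acetate, which can sit on two of those peaks, and diacetyl, which can sit on the third. Even 700 mg/L of acid can leave no trace in fermented dairy. So the peaks could rise, fall or stay level according to what the packaging does to aroma. If plastic loses ester, I could even declare that it reduces the acid.

Some instruments resolve all three on this kind of column, and nobody knows why they differ, so I need to test ours before predicting. I'll inject the acid, both aroma compounds and ethanol individually. I'll also run a similar cultured milk with little yeast and at least 700 mg/L of assayed acid. Real acid peaks should appear there too. If they don't, the bottle comparison will rest on a separate acid assay.

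If diacetyl overlaps and our hardware permits, I'll run 50 ppm acid with 0.1 ppm diacetyl at drift temperatures from 60 to 140 °C. I'll take the lowest that separates them, perhaps about 120 °C, and recheck ethyl acetate there. Otherwise I'll try a polar column.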